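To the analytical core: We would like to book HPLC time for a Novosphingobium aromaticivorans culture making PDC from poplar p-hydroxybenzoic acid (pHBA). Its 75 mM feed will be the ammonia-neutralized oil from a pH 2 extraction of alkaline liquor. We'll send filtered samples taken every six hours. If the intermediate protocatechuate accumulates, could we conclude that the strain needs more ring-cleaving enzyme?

Reply: Your feed is a neutralized mixture described by just one component. Other acids in such mixtures each bring a cation with them, and cells stressed by the resulting salt can look as though they have a pathway defect.

Your oil may carry around four ammonium ions per pHBA, probably from that extra base demand, making 300 mM in the feed. Conversion weakens above roughly 100 mM in the reactor, and protocatechuate buildup is a sign of stress. The peak alone could therefore send you off rebuilding an adequate strain.

Please send feed for ammonium and pHBA assays too. We suggest also extracting some liquor with ethyl acetate at pH 5.5, back-extracting into plain water, and concentrating before neutralization. Aim for about one ammonium per pHBA in a 45 mM feed, and hold reactor pHBA below 20 mM. Pursue the enzyme only if protocatechuate still accumulates on that feed.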